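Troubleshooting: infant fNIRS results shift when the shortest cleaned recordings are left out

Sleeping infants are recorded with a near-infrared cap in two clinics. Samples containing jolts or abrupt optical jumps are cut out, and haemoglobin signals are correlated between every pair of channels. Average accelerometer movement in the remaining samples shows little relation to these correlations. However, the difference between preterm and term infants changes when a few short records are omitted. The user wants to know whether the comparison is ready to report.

Connectivity may depend on how much of each recording was cut. The movement average omits the deleted jolts and says nothing about samples lost to optical jumps. An infant with little data left can thus look calm while having noisy or biased correlations.

1. Tabulate three values per infant: mean movement over retained samples, number of samples removed, and proportion retained. The last two are the essential additions, and they give equivalent tests if all recordings started out equally long.

2. Correlate each value with every channel pair's connectivity across infants. Treat the clinics separately, since differences between them can confound pooled correlations.

3. Shuffle each value among infants many times and recalculate to obtain its null distribution. Put the observed and null correlations into histograms with identical bins, each summing to one. Overlap is the sum of the smaller height in each bin. Aim for over 0.95 on all three measures.

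4. If any fails, reconsider artefact correction and inspect each infant's signals and connectivity distribution. Exclude corrupted recordings and extreme outliers. Using your sample's quartiles and interquartile range (IQR), these lie below Q1 − 3 × IQR for proportion retained or above Q3 + 3 × IQR for movement. Judge loss by proportion, because counts penalise longer recordings.

5. Repeat all three tests. If one still fails, consider dropping infants one at a time, lowest proportion retained first, until all pass. If this takes many infants, change the cleaning instead.

6. Fix these choices before rerunning the preterm comparison. Report every overlap before and after exclusions, and disclose that you had already seen a group result.

The cutoff is a convention borrowed from fMRI, where its support is limited, so examine the histograms too. Passing suggests little widespread linear dependence on these measures, but individual channel pairs may still be affected.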